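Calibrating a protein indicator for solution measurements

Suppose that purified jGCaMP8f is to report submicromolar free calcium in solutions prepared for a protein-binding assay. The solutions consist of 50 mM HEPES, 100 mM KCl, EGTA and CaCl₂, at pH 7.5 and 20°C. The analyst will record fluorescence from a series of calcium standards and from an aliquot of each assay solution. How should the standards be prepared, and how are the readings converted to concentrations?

A calibration must reproduce the surroundings in which the indicator will work. With jGCaMP8f, an ordinary buffer can mislead when the protein is destined for cytosol, which contains magnesium. At 2 mM, magnesium chloride raises the purified sensor's calcium-free fluorescence enough to remove roughly three quarters of its dynamic range. Candidates for cellular imaging should therefore be shortlisted with magnesium present.

These assay solutions contain no magnesium, so the conventional magnesium-free calibration is correct. Adding it to the standards would give them a raised baseline that the samples do not share.

1. Prepare two stocks in the assay's HEPES and KCl, one containing EGTA and the other an equal concentration of calcium-EGTA. Adjust both to pH 7.5 at 20°C, since calcium binding by EGTA depends strongly on pH.
2. Mix the stocks in proportions that span the sensor's response. Calculate free calcium in each mixture with binding constants appropriate to the temperature, pH and ionic strength.
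3. Include a calcium-free standard and one with saturating calcium, both at that same pH.
4. Add an identical concentration of sensor, such as 0.5 μM, to every standard and sample. Let them equilibrate, read them at fixed settings, and subtract sensor-free blanks.
5. Call the calcium-free reading Fmin and the saturated reading Fmax. Fit the standards to (F − Fmin)/(Fmax − Fmin) = cⁿ/(Kⁿ + cⁿ), where c is free calcium, K is the concentration giving a half-maximal response, and n is the Hill coefficient.
6. Convert each sample reading using c = K × [(F − Fmin)/(Fmax − F)]^(1/n).

Near either plateau, a small fluorescence error becomes a large concentration error, so give those results as limits. For all other samples, report the concentration directly from the magnesium-free curve.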